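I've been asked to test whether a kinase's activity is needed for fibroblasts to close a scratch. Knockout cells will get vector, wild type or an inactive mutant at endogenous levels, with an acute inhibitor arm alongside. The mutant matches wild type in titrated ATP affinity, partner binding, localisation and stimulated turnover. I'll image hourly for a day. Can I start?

Overexpression artefacts come to mind first, but these levels are endogenous.

I am letting one mutant speak for one function, and any collateral damage would make that function look too important. PKCα D463N, for example, binds ATP over 1,000-fold more weakly than wild type and can lose behaviours that equally inactive D463H retains. Findings vary by lab, so each kinase needs its own check.

Mine has had that check. The error requires a second defect, and this mutant's nucleotide binding, interactions and regulation are measured and normal. I'll start as planned. If wild type restores closure, the mutant doesn't, and the inhibitor agrees, I'll report support for a catalytic requirement.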